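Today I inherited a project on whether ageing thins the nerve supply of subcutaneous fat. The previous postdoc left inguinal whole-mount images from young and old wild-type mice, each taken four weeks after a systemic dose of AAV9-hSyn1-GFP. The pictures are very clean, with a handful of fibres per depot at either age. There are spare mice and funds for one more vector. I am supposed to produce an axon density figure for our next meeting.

A quick figure would say that innervation is sparse and unaffected by age, when most axons may simply be unlabelled. In inguinal fat, this vector can skip both the tyrosine hydroxylase (TH) and CGRP populations. Their synapsin content does not guarantee that the hSyn1 fragment works, and adding anti-GFP would not get them back.

I will spend the money on AAV9-EF1α-GFP. CAG would also reach both populations, but would bury more of them under bright adipocytes. I need 1e12 vector genomes per mouse, given retro-orbitally, followed by a four-week wait, with saline animals as my autofluorescence baseline.

Specificity will come from staining whole mounts for GFP, TH and CGRP and tracing stretches away from labelled cells. I must remember that TH also marks some sensory fibres.

The case for switching is only qualitative, and experience varies among labs. I will therefore measure the GFP-positive fraction of each class in bundles, perivascular nerves and parenchyma, at both ages. Until that looks adequate, I have no density result to present.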